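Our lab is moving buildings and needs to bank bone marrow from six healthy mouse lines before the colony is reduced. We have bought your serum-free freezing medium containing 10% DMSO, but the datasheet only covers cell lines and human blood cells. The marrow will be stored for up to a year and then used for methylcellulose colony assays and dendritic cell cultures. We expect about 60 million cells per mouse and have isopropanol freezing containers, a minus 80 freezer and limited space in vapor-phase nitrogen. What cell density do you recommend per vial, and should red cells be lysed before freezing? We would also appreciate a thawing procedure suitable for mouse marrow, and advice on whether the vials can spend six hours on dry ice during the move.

Freeze 10 to 20 million cells in 1 mL per vial, giving three to six vials per mouse. Skip red cell lysis, which adds stress. As the datasheet doesn't cover mouse marrow, test one thawed vial in both assays before reducing the colony.

1. Resuspend in cold medium, freeze promptly in your isopropanol containers at minus 80 °C overnight, then transfer to nitrogen.
2. Thaw at 37 °C until a sliver of ice remains.
3. Add 10 mL of warm medium with 10% serum dropwise, including DNase I to limit clumping.
4. Spin at 300 × g for ten minutes, resuspend and count viable cells. Plate colonies at your usual density and double it.

Six hours on dry ice is fine. Keep vials buried and return them directly to nitrogen.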